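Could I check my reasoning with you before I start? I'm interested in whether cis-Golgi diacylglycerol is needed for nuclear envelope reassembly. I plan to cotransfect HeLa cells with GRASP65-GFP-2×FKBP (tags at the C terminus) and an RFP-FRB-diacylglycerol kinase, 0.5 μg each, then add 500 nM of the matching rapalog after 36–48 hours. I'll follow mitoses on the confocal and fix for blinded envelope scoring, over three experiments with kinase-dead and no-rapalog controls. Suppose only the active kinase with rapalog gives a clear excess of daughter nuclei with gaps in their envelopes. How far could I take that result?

The first question is whether the kinase reaches the intended membrane. Two FKBP domains could in principle disturb the anchor, but GRASP65 targeting depends on its N-terminal myristoylation and binding to GM130 through its N-terminal GRASP domain. C-terminal tags leave both available. Mistargeting would have to place a substantial share of the anchor on another membrane, which is unlikely at moderate expression and would be visible in the GFP channel. Compact Golgi fluorescence in interphase, joined by RFP after rapalog addition, would adequately settle this.

The Golgi also fragments during mitosis, so the recruited kinase will travel with dispersed membranes. GRASP65 largely remains associated with Golgi-derived fragments, making wholesale relocation to the forming envelope unlikely. Lipids do exchange between the Golgi and the endoplasmic reticulum, however, so the experiment identifies where the perturbation starts without proving that it stays there.

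The more substantial limit is chemical. The kinase produces one phosphatidic acid for every diacylglycerol it consumes, and either change can affect membrane curvature and fusion. The kinase-dead control excludes effects of recruitment and rapalog alone, while the no-rapalog control excludes expression of the active enzyme as a sufficient cause. Neither separates loss of substrate from gain of product.

The proposed result would therefore support the conclusion that diacylglycerol kinase activity recruited to cis-Golgi membranes impairs nuclear envelope reassembly in HeLa cells, consistent with a requirement for that diacylglycerol pool. The design is sound for this claim, with daughters compared at matched times after anaphase. A diacylglycerol probe confirming depletion, together with rescue by supplied diacylglycerol or the same defect after removing it by another reaction, would justify saying that the lipid itself is needed. The result would not show that Golgi diacylglycerol is physically delivered to the envelope.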